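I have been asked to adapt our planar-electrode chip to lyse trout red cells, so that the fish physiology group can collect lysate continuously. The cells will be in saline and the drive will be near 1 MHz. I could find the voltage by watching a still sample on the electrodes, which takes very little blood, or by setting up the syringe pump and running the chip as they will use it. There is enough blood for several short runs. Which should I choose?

A quick look at a still sample could have me report that the chip cannot lyse trout cells when it can. With human red cells in saline over planar electrodes near 1 MHz, stationary cells can settle on the electrode centres and survive while flowing ones lyse. That comes from just a passing observation, and trout cells are larger and nucleated, so for me it is only a risk. Being pushed away from the strong edge fields is the probable explanation, but I cannot use that to predict what fish cells will do.

I also cannot assume the human setting of 20 Vpp. I need my own map of voltage against speed, allowing for faster flow needing more voltage.

First I will pump for 10 seconds without power and check that intact cells leave. Then I will switch on and film the widened inlet and outlet together at 30 frames per second. I will allow up to about 20 seconds for intact cells to disappear from the outlet while they still enter the inlet, taking care not to count freed nuclei as survivors. After switching off, I should see intact cells return. I will let the chip cool before trying the next voltage or speed.

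I need a calibrated sensor at the outlet. Heat alone ruptures human red cells at 55 °C, and an uncooled chip can get there within a minute. Trout cells may tolerate less, so I will keep them cool and check an unpowered aliquot warmed to my highest outlet temperature.

Since an empty outlet could just mean trapping, I will also measure released haemoglobin, including a power-off flush.

If blood is left, I can compare about 20 seconds stopped and flowing, with fresh sample at the same voltage and starting temperature, to learn whether still samples would serve in future. For this job, I will use the pump.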